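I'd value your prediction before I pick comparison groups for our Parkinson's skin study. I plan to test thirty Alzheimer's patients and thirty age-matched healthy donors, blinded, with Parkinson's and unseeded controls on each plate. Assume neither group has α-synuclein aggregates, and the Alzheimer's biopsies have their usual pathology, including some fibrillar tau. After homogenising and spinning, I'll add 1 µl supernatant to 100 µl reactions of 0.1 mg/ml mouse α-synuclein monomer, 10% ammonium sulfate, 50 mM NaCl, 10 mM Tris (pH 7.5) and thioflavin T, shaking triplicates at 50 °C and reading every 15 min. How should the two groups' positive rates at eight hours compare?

The one relevant difference between your groups is the Alzheimer's pathology, so the question is whether fibrillar tau could seed your substrate. Tau and α-synuclein can promote each other's aggregation, and sulfate, heat and shaking all lower the barrier to nucleation. But rapid amplification depends on monomer adding to a fibril end with a matching sequence and fold. Mouse α-synuclein is close enough to human to accept Parkinson's seeds, whereas tau offers an unrelated core and would have to act as a much less efficient nucleating surface.

The dose also works against it. Skin contains far less aggregated tau than affected brain, spinning removes some, and you then dilute the supernatant about a hundredfold. That trace would have to bring the lag below eight hours in replicate wells, which is unlikely. It would also be far too little to give appreciable thioflavin T fluorescence directly.

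Spontaneous aggregation is a more plausible source of stray positives, since mouse α-synuclein fibrillises readily and your conditions are forcing. It should affect both groups alike, though, and would obscure the comparison only if the unseeded lag approached eight hours. Your unseeded wells will show that, and the healthy samples will reveal any effect of the skin matrix.

I expect both positive rates to be at or near zero, with no meaningful excess in Alzheimer's, while the Parkinson's controls turn positive. An isolated positive or two in either group would not suggest cross-seeding. Alzheimer's is a sensible disease comparison group, and I would keep it.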